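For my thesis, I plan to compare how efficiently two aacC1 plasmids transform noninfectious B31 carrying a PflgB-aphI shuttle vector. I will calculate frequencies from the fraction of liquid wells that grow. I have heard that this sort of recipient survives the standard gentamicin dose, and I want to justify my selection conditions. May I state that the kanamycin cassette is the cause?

Call it the leading explanation, since a mutation picked up by the strain could have the same effect. You can state outright that such a recipient grows in liquid at 40 µg/mL gentamicin and is stopped at 80, about four times what strains with unrelated markers require. That background would inflate your frequencies. Titrate your recipient first, under the conditions of the comparison. If it grows at 40, try a dose of at least 80 that stops it, with no-DNA wells alongside. Justify the dose by that titration, and count only PCR-confirmed wells.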